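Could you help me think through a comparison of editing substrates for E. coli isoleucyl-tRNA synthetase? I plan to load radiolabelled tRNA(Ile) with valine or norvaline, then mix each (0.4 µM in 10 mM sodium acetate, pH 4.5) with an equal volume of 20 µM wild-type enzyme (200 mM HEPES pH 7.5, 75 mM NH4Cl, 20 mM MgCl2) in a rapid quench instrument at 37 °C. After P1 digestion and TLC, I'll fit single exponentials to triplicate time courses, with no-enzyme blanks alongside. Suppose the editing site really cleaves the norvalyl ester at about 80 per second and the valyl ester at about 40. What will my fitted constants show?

The main thing to weigh is whether binding can keep up with cleavage. After mixing, you have 10 µM enzyme and 0.2 µM aminoacyl-tRNA, a fiftyfold excess that gives single-turnover conditions and makes product release irrelevant. Synthetases generally bind tRNA quickly, with dissociation constants around a micromolar or below. At a rough association constant of 10⁸ per molar per second, binding runs at 1,000 per second and trims your rates by less than a tenth. It would need to be nearer 10⁷ to compress them seriously, to roughly 45 and 30. That is possible but less likely for this electrostatically assisted cognate pairing, and unchanged rates at twice the enzyme concentration would rule it out.

The acidic substrate buffer could slow editing if it shifted the pH, but 5 mM acetate against 100 mM HEPES lowers it by only about a tenth of a unit at most, equally for both substrates.

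Your fitted constants should therefore come out near 80 per second for norvaline and 40 for valine, perhaps slightly lower, showing the roughly twofold difference. The half-lives are about 9 and 17 ms, within rapid quench range, so put several points between 3 and 30 ms and continue to about 150 ms.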